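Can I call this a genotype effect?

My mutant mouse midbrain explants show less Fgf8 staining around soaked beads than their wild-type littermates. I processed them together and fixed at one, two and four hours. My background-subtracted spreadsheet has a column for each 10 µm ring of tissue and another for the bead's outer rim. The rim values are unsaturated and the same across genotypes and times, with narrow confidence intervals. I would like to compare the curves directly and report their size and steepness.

Best answer: Yes, compare them directly. A faint gradient becomes ambiguous when one kind of tissue depletes its beads, as can happen after heparan sulphate is stripped away. The groups then have unequal sources despite equal loading. Your rim readings agree between genotypes and stay level throughout, so that explanation does not apply.

Put all profiles on one scale, for example by dividing by the mean innermost ring of the one-hour wild types. Calculate the area under each explant's curve to describe the amount of protein in the tissue.

For steepness, plot log intensity against distance and against log distance. An exponential is straight on the first plot, and a power law is straight on the second. Choose from the residuals, and use the same model for both genotypes. Then compare areas and slopes across genotype and time, with explants as the replicates, and give confidence intervals.

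You can attribute the differences to the tissue. Include the rim values in a supplementary panel so that readers can see why.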